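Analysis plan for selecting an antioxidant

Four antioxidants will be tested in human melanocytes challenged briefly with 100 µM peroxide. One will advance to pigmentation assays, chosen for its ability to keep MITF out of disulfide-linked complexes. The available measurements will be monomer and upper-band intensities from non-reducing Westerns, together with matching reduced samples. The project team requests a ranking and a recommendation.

Compounds will not be ranked by treating lost monomer as complexed MITF. Under this challenge the monomer band largely disappears, although reducing the lane after the run shows most detected MITF at roughly monomer size. A compound could therefore brighten that band with little effect on complexes. Recovery in reduced lysate does not distinguish these outcomes.

Densitometry will be accepted only where upper-band gains balance monomer losses and the lane sum agrees with the reduced control. Other conditions will go to diagonal gels. Cells will receive 100 mM N-ethylmaleimide for 5 minutes ahead of lysis, and 30 µg of unreduced lysate will be resolved (4–12% gel, 60 V). Each excised lane will be reduced (400 µL of 500 mM DTT, 65 °C, 15 minutes), laid across a new gel with reducing overlay, run at 80 V and blotted. Spots beneath the diagonal will identify MITF from complexes.

Because large species may be lost along the way, spot intensities will not become percentages of protection. We will group compounds by whether complex-derived spots remain detectable, and choose within the better group using an assay of MITF target gene expression.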